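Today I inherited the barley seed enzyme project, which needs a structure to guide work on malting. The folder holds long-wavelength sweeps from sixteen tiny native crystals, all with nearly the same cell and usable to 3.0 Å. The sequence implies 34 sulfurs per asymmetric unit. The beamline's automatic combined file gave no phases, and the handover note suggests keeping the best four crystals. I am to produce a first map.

Sulfur is my only source of phases, so I am chasing differences near 1%, small enough for routine scaling to obscure. That failed file therefore says little about the crystals, and keeping four would sacrifice multiplicity, which I want in the hundreds. I will return to all sixteen unmerged sweeps, index them alike, and run phenix.scale_and_merge with Friedel mates separate, to get local scaling and anomalous weighting. The benefit is not established for every protein, so I will run SHELXC and SHELXD on both the old and new files.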